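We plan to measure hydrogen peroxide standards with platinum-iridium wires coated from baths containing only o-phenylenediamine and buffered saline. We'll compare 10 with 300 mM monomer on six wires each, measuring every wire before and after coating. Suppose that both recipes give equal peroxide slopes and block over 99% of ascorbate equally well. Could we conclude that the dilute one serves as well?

Differences in wire area might seem a problem, but each wire has its own bare measurement.

Accepting a diluted recipe because it still seals can mislead when the coating must also pick up something active. Films entrapping glucose oxidase can lose most of their glucose sensitivity at 10 mM while blocking normally, whatever the enzyme-to-monomer ratio suggests. Laboratories differ on this, so anyone making those sensors should check their glucose response.

That loss needs an enzyme to be lost, and your baths contain none. Peroxide reacts directly at the platinum, so your film has only to admit it and exclude ascorbate. You will have measured both.

Yes, for these measurements you could draw that conclusion. Use 10 mM, report the peroxide slopes and the coated-to-bare ascorbate ratios, and calibrate normally.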